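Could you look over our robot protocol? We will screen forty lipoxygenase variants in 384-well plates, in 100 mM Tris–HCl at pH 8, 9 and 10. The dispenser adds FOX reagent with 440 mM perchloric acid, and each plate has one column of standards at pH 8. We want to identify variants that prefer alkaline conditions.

A quick analysis could label variants as alkali-loving when only the color response has changed. Despite the excess acid, cumene hydroperoxide in your buffer reads about twofold higher at pH 10 than at pH 8. Check your own product before screening. Dispense one fresh concentration at each pH in triplicate, within the linear range and well above background. Use one reagent batch and subtract each buffer's blank. Wherever responses differ, try separate calibration first: give that pH its own standards in the reaction buffer batch, and call hits from the converted concentrations.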